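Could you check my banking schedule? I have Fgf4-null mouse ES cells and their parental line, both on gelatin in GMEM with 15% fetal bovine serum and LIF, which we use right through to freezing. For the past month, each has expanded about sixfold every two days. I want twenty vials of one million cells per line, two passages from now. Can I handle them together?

Yes, you can keep them on one schedule. The growth concern with Fgf4-null cells arises during long-term culture in serum-free 2i+LIF, where they can slow severely even though MEK is already inhibited. Your cells stay in conventional serum+LIF until freezing, so that condition never occurs and there is no reason to change their medium.

Size the expansion in the ordinary way. The minimum seed is N/F^k, where N is the target, F is the fold expansion per passage and k is the number of passages. Twenty million divided by 6² is about 560,000 cells. Seeding 750,000 per line leaves a margin for handling losses and quality checks.

Plate at your usual density, replate everything onto six times the area on day two, and harvest on day four while the cultures are still growing actively. Count at the intermediate passage to confirm that you are on course. Freeze by your standard procedure, confirm genotype and mycoplasma status, and test-thaw one vial of each line.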